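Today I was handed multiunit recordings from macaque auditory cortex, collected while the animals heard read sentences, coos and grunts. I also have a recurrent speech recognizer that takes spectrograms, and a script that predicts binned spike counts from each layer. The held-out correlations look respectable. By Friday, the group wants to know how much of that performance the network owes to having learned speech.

I need an untrained comparison. Permuting the checkpoint's weights is tempting because it keeps their distribution, but it can wipe out information about the sound, possibly by saturating units. I would be counting that damage as learning.

Instead, I'll instantiate the recognizer with its default initialization under several seeds, keeping the preprocessing and loading no trained weights or normalization statistics. I'll also regress spikes directly on its input spectrogram, using identical lags. Early untrained layers should score about that well. If they do, I'll report trained minus freshly initialized performance.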